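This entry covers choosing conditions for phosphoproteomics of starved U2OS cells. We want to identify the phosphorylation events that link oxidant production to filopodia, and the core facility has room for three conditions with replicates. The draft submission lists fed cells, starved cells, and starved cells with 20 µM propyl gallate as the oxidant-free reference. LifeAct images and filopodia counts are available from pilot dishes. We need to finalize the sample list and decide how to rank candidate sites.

Validate the reference before submitting anything, because every ranking depends on it. Propyl gallate increases filopodia in starved U2OS cells, probably by acting as a superoxide dismutase mimic and delivering extra H₂O₂. Selecting sites that it suppresses could discard the very pathway you want.

1. Set up imaging dishes without antioxidant antifade, which can dampen the response. Keep LifeAct as the label, since excess fascin can inflate counts.
2. Rinse twice and incubate for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Include fed dishes and a glucose add-back, because this medium also withdraws serum.
3. Include starved dishes with 60 µg/mL catalase, active or heat-inactivated. This is the essential comparison, as active enzyme removes extracellular H₂O₂.
4. Treat fed dishes with 0.2 mM H₂O₂ for the same period to learn whether peroxide alone induces filopodia.
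5. Test propyl gallate on fed cells, starved cells, and starved cells with catalase, using equal ethanol. An increase that disappears with catalase indicates that the draft reference adds signal. Evidence for this effect covers only one line at single doses, so check its size here.
6. Tabulate number and length separately, as they can move independently. For each repeat, use mean counts to compute (starved − starved with catalase) / (starved − fed). Values near one indicate nearly complete inhibition.
7. If catalase inhibits strongly and peroxide induces, submit fed, starved, and starved-with-catalase samples. Rinse all dishes alike before lysis to limit carryover of added protein. If catalase fails, postpone submission, since intracellular ROS remain possible and you lack a validated reference.
8. Prioritize sites that change with starvation and return toward fed levels with catalase. These are candidate responses to extracellular H₂O₂, and each still needs a functional test to connect it to filopodia.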